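When one population outgrows another, which of them has changed? Immunologists must ask this when they put mutant and normal B cells into one mouse. A stronger mutant can hold back the normal cells, possibly by taking their T cell help, so its lead overstates its own improvement. A comparison alone cannot tell you what either side did.

That brings me to your proposal.

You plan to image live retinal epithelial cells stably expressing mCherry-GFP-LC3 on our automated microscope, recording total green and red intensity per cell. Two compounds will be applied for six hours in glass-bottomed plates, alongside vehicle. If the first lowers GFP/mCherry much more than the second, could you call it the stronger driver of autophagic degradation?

You too would be judging one quantity against a partner that shares its surroundings, and any movement in the partner gets credited to the wrong side. GFP is your mutant population and mCherry your normal one. The mechanism differs, and here the gap would narrow: acid quenches green, and successful digestion then removes red. A compound that merely delivers reporter to lysosomes could therefore beat one that also gets it destroyed, and you would pick the wrong winner.

In flow cytometry, mCherry can decline nearly as much as GFP within six hours, masking real flux. Labs don't all find this, and for your cells and microscope it remains a suspicion, so check each colour over a starvation time course. Treat and image cells expressing mCherry-GFP without LC3 identically. Convert each colour to a fraction of its vehicle intensity, and divide the reporter's fraction by the control's. Take the corrected green loss as autolysosome formation, and claim stronger degradation only for the compound with the reproducibly greater corrected red loss.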